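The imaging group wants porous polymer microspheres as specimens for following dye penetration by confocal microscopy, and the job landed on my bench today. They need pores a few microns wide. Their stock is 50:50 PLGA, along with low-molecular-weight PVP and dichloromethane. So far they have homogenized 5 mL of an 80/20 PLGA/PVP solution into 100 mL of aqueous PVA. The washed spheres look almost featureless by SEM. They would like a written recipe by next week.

The usual move is to pour in a convenient few milliliters and rely on the porogen, but that ignores how sharply pore size depends on the oil-to-water ratio. They used 5% v/v, and at 80/20 I expect little porosity from 3% up. My own reflex would be to drop below dichloromethane saturation, about 1–1.5%, yet around 1% the pores are submicron. The peak lies between those choices, near 2–2.5%.

That range rests on limited imaging of 85:15 PLGA (0.6 dL/g) with roughly 3.5 kDa PVP. Our grade differs, so I have to locate the peak for it myself.

1. I'll dissolve 80/20 PLGA/PVP in dichloromethane at 200 g/L total.
2. My starting oil volume is 0.02 times the bath, or 2.0 mL per 100 mL. I'll bracket it with 1.5, 2.5 and 3.0 mL in identical baths. This step matters most, since fine pores alone won't tell me which side of the peak I'm on.
3. I'll inject each portion into 0.5% w/v PVA and homogenize for one minute at one fixed speed between 10,000 and 13,000 rpm.
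4. After overnight evaporation at room temperature, I'll freeze-dry, wash out the PVP and sieve between 40 and 100 µm.
5. I'll measure pores on several spheres per batch by SEM and verify PVP removal by FTIR.
6. If the best batch is still too fine, I'll keep its ratio and try 70/30, which should move the pores toward several microns.
7. If they need further opening, I'll etch for 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), then dilute fiftyfold in water. I'll start short, as five minutes can destroy the cores. I can't count on etching to repair a wrong ratio.

The recipe I hand over will specify oil and bath volumes together, so that nobody changes one alone.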